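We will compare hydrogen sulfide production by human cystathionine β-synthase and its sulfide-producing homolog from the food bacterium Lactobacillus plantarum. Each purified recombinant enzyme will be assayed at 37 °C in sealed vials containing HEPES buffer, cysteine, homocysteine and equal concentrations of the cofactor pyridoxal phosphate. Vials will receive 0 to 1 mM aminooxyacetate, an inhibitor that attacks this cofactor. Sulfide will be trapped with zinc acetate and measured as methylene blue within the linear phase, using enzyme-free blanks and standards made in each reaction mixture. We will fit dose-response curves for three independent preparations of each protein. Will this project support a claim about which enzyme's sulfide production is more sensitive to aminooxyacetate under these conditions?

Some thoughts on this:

Aminooxyacetate forms an oxime with pyridoxal phosphate, so free cofactor in the vial will consume some inhibitor and may help restore inhibited enzyme. That could shift the curves toward higher doses and narrow the gap between them. But both enzymes receive the same cofactor concentration, so a given dose faces the same drain in each vial, and the order should not be reversed by it. Any difference in how readily they reload cofactor is part of their sensitivity in this mixture. The fitted midpoints will be apparent values, which suits a claim limited to these conditions.

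The enzymes may also differ in speed, substrate affinity and preferred route to sulfide. Expressing each rate relative to its own uninhibited rate removes the difference in baseline activity. Substrate might protect one active site more than the other, but that too is a real feature of sulfide production with these substrates. Measuring within the linear phase keeps substrate depletion from disguising inhibition of the faster enzyme.

I then wonder whether the detection chemistry could imitate inhibition. Methylene blue formation requires oxidation by ferric iron, and thiols or aminooxyacetate could lower the color yield. Standards made in each reaction mixture experience the same interference, so it is calibrated out. Cysteine and free cofactor can release some sulfide without enzyme, which the blanks account for, while sealed vials and zinc trapping limit its escape as gas.

As for range and precision, human cystathionine β-synthase is typically inhibited at micromolar concentrations, so 1 mM should comfortably span its response. If the bacterial enzyme resisted even that dose, the ranking would still be clear. Three independent preparations of each will show whether a gap exceeds batch variation.

None of these concerns undermines the comparison, and I am reasonably confident that the project can support a claim about which enzyme's sulfide production is more sensitive under the stated conditions. I would proceed with the design as it stands.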